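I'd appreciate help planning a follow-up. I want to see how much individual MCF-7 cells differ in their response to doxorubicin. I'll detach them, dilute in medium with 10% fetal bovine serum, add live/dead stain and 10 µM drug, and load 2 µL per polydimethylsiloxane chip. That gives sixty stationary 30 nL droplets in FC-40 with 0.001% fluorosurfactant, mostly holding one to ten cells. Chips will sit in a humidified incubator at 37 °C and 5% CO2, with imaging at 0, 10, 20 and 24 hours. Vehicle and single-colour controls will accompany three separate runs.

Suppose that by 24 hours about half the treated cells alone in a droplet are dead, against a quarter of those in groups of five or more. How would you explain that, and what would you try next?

My first thought is that grouped cells might simply share out the drug. A 30 nL droplet at 10 µM holds 300 fmol. Doxorubicin accumulates strongly in cells, but at a rough few femtomoles each, five to ten cells would remove only about 5–15%. Halving the death rate would probably need something nearer a twofold drop in exposure. Loss into the oil or PDMS could shrink the reservoir, but it would affect droplets regardless of occupancy and would have to be severe before sharing dominated.

Next I consider that MCF-7 cells are adherent epithelial cells with nothing to attach to here. Groups can aggregate through E-cadherin and support each other's survival, whereas lone cells cannot. Some of the gap could therefore exist without drug. The vehicle chips will settle this if I split them by occupancy, since background death of about a third in singles and almost none in groups would be needed to explain it all. That seems high for one day in serum.

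I also wonder about scoring, because doxorubicin fluoresces in the red dead-stain range and cells in clumps are harder to count. Drug-only controls, imaging through the droplet depth and using the starting count as the denominator should keep those errors well below a twofold difference.

My likeliest explanation is real protection by neighbours, probably through contact, so the difference need not reflect inherently resistant cells. I'd first normalise survival to vehicle within each occupancy class and compare touching with separated cells at equal occupancy. Then I'd disrupt aggregation with an E-cadherin-blocking antibody, alongside an isotype control, and give single cells conditioned medium to test for secreted factors. A dose series with nuclear doxorubicin fluorescence would show whether grouped cells take up less drug or better tolerate the same amount.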